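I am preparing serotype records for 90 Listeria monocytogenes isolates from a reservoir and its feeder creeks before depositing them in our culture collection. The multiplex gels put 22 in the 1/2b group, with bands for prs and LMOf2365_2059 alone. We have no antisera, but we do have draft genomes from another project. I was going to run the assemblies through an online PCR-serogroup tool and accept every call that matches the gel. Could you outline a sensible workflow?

Use those genomes to establish ancestry. The online tool searches for the same five markers, so it will agree with your gel even when the serotype is wrong. Reservoirs and creeks can harbor 4b strains without LMOf2365_1900, as well as 1/2a strains that have acquired LMOf2365_2059 and lost lmo0737. Both would sit unnoticed among your 22.

1. Store the bands as a PCR profile, leaving the serotype field empty.
2. Run core-genome multilocus sequence typing alongside references of established serotype, and assign each isolate from its cluster.
3. Read both lineage and sequence type (ST). A lineage II placement argues against 1/2b and points toward 1/2a. Within lineage I, look for ST782, a 4b member of clonal complex 2.
4. For each conflict, inspect the marker's location and flanking genes to distinguish a deletion from an assembly gap. Let the core-genome assignment overrule the band key.
5. Deposit each serotype with its supporting method. If an isolate has no close serotyped relative, leave it unconfirmed or send it out for full O and H serology.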